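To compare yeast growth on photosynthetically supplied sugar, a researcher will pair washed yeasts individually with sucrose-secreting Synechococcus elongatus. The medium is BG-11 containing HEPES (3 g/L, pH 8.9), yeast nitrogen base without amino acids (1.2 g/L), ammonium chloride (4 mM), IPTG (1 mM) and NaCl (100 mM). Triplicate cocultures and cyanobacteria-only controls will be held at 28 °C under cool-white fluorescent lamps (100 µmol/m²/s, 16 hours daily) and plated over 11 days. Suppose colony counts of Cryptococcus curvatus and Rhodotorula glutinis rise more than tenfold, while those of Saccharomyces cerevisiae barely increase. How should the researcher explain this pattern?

The pattern suggests that C. curvatus and R. glutinis grow better than S. cerevisiae on the dilute sucrose supplied in this medium. Both are respiratory yeasts that convert scarce sugar efficiently into biomass. S. cerevisiae prefers acidic conditions and relies mainly on an external invertase that works best near pH 4.5 to 5, so a starting pH of 8.9 hampers both its growth and its access to sucrose.

Could the lamps instead be holding S. cerevisiae back? Strong visible light can impair yeast respiration and cause oxidative stress, but it would have to nearly arrest one species while letting two others multiply more than tenfold. This illumination is roughly 5% of full sunlight, contains little ultraviolet, stops for eight hours daily and is partly absorbed by the cyanobacteria. Protective pigment does not explain the split either, since cream-coloured C. curvatus grows as well as carotenoid-rich R. glutinis does by this measure. Light is therefore unlikely to produce so large a gap.

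The researcher should conclude that C. curvatus and R. glutinis are better suited to growing on cyanobacterial sucrose under these alkaline, low-sugar conditions.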